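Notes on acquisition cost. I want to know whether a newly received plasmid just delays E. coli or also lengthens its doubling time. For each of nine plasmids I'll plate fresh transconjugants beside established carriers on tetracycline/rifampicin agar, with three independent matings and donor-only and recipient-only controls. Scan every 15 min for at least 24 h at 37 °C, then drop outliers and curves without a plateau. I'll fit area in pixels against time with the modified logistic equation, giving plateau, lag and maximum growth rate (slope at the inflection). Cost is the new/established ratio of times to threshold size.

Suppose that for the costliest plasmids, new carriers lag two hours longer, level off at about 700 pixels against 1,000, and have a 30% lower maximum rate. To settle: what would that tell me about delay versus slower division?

I want doubling time, but I'm measuring the footprint of a colony. A plated cell recovers, divides unseen for many generations and eventually covers enough pixels to register. By then, new cells add height as well as area, and nutrient supply increasingly limits spreading.

The fit then turns that area into a slope in pixels per hour. For a logistic curve, the maximum slope is rK/4, where K is the plateau and r is the rate constant. A plateau of 700 instead of 1,000 therefore lowers the slope by 30% with no change in r. My ratio of rate constants is 0.70/0.70, or 1, so the plateau accounts for the whole difference. Smaller final colonies could reflect crowding, less nutrient left for late starters or a lasting burden.

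The lag has its own ambiguity, because it includes all the invisible growth. Over roughly 20 unseen doublings, taking 36 minutes instead of 30 would produce the entire two hours, just as a pause would. Recovery from mating and the time needed to express tetracycline resistance could also contribute.

I would conclude that new carriers appear later and finish smaller, with the same size-normalised rate once visible. The 30% lower slope is no evidence of slower division. The pattern fits a transient delay, though it can't separate an initial pause from temporarily slower divisions, and my threshold-time ratio blends these with colony size. I'll compare 4 × slope/plateau at matched colony densities, and use time-lapse microscopy to measure the time to first division and the subsequent doubling times.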